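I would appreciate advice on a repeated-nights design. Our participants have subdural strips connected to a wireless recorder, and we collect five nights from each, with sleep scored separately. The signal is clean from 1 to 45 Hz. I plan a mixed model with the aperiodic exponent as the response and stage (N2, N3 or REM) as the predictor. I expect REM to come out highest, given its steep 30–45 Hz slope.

Keep the mixed model, but make knee frequency its main response. Fit each spectrum with peaks plus log10 P(f) = b − log10(k + f^χ), then compute k^(1/χ), which locates the bend. It should be clearly lowest in N3.

Your REM prediction is unlikely to hold for χ, which stays roughly level across these stages. Nor should you predict an N3 maximum, since broadband lines steepen there mainly because the bend moves downward. This pattern is not firmly established, so test χ against equivalence bounds set in advance.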